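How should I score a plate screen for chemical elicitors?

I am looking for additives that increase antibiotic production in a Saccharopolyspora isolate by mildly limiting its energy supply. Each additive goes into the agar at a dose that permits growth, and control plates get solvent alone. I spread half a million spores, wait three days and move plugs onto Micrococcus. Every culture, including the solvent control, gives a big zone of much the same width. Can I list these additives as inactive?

The usual practice is to grow a full lawn and look for a wider zone, but that works poorly if the lawn has already triggered production. Crowded mycelium probably runs short of nutrients early. Your solvent control may therefore be energy-limited too, leaving an additive little to reveal.

The most useful change is to reduce the inoculum to around a thousand spores.

1. Prepare 9 cm plates with a fixed 20 mL of agar, so that the food supply is consistent. Start with R2YE lacking added phosphate if your isolate grows on it. Adding phosphate to lower the background may shut down treated cultures as well.
2. Spread 100 µL of a suspension containing 10⁴ viable spores per mL, and accept the patchy early growth.
3. Run 10⁴ and 10⁵ spores alongside, with and without additive. The idea rests on slim evidence from Streptomyces, and labs have not seen it consistently, so this series is your check that it applies.
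4. Keep the plates at 28 °C and take plugs with comparable coverage after two, three and four days. Include plugs of uninoculated additive agar, since the chemicals might inhibit Micrococcus directly.
5. Determine dry biomass on parallel cellophane plates to separate changes in growth from changes in production.
6. Screen where growth is dependable and solvent zones are small, reducing the spores or time further if necessary. Retest hits in a separate experiment.

To size an effect, plot zone diameter against log₁₀ concentration for serial dilutions of an extract and call the slope b. A gain in diameter of Δd means roughly 10^(Δd/b) times as much antibiotic, provided the active compounds are similar.

Call an additive inactive only after comparing mycelium and agar extracts on a single LC-MS instrument, because cultures with indistinguishable zones can differ substantially in their chemistry.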